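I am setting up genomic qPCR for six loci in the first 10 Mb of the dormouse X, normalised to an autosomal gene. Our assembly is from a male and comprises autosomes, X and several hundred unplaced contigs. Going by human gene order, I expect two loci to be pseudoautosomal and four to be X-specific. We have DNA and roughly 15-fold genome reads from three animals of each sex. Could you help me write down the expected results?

Allow a third outcome, which is that a locus is absent from females. A male assembly without a named Y can contain megabases of Y within its X or an autosome. Human gene order cannot settle this, and the X can look normal on average, so base each prediction on local depth.

1. Divide each animal's depth by its autosomal depth. Retain sites with no reads, since demanding coverage in both sexes removes the very regions you need to find.

2. Plot the sexes along every chromosome, widening the windows until autosomal ratios settle. Average each unplaced contig, skipping those with very few sites. Inspect your normaliser too.

3. Compute S = 1 − (mean female depth / mean male depth), and start with these classes.

|S|Class|Predicted female result|
|---|---|---|
|Below −0.5|X-specific|One cycle earlier than males|
|−0.5 to 0.5|Pseudoautosomal or autosomal|Same normalised Ct as males|
|Above about 0.7|Candidate Y|No specific product|

4. Find Sry by homology, see where it scores, and adjust the cutoffs to the peaks in your histogram of S. Leave intermediate values unassigned. A score above 0.7 means females have under 30% of male depth, and above 0.95 is strong evidence. Mismapped reads can pull true Y below the cutoff, so a lower score does not exclude it.

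5. Check that each candidate has coverage in all three males and far less in all three females. Any expression should be male-only. Then confirm it by PCR on both sexes.

6. Drop confirmed blocks from your X and autosomal comparisons, and rewrite the predictions. At ideal efficiency, a single-copy Y target appears in males about one cycle after your two-copy normaliser.

Test every primer pair, because one within a Y block may also amplify a similar X copy. Depth will not tell you where on the Y a block belongs.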